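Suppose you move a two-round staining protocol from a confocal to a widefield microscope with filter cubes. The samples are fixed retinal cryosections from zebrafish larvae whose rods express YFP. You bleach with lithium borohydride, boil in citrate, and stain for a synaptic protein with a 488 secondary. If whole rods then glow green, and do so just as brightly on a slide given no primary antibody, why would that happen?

**1. What is the likeliest source of the glow?**

It is probably YFP. In fixed zebrafish retinal sections, YFP and DsRed can outlast both borohydride and the citrate boil that quenches GFP. A green filter cube passes light from YFP and the 488 dye together, so the reporter could supply the entire rod signal.

**2. Why would YFP last when GFP does not?**

The reason is unsettled. The protein may be more resistant, or there may simply be more of it. Results also differ between labs, so you need to test your own line and fixation.

**3. How do you confirm the source and rescue the experiment?**

Photograph sections that have received no antibodies, put them through your exact bleach and boil, and photograph them again. Use your staining exposure throughout, and treat a non-transgenic sibling alongside them. Keep the green channel only if the rods drop to that sibling's background. Otherwise, stain fresh sections with a far-red secondary, again including a no-primary slide from the YFP line.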